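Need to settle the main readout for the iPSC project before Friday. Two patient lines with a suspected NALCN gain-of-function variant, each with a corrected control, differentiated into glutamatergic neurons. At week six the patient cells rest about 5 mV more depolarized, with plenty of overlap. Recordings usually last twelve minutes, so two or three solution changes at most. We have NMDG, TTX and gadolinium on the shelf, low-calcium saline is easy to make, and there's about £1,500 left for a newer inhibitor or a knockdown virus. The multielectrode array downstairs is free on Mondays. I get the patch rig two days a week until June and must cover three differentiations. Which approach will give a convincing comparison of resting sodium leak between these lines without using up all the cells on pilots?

Make the main readout the NMDG-sensitive holding current at −70 mV in normal calcium, divided by capacitance. It measures resting sodium leak directly and fits within twelve minutes. Low calcium gives a bigger signal, but the variant could alter calcium sensitivity, so that response may not reflect leak at rest.

1. Use a caesium methanesulfonate internal and HEPES saline without phosphate or bicarbonate, containing 2 mM calcium, 1 mM magnesium, 1 µM TTX and 2 mM CsCl to block Ih. Add 10 µM NBQX if synaptic events disturb the baseline, and ground through a KCl agar bridge.
2. Allow three minutes after break-in, record one minute of baseline, then give two minutes each of NMDG, sodium washout and 10 µM gadolinium. Putting gadolinium last preserves your main measurement if the cell dies. Change coverslips afterwards.
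3. Subtract the NMDG plateau from the mean of baseline and washout. Set seal, access and recovery criteria beforehand, because a poor seal can mimic sodium leak.
4. Pilot on six to eight cells from one corrected line, just to check exchange and recovery, then freeze the protocol.
5. Aim for 12 to 15 cells per line per differentiation, recording each patient line and its control blind on the same days. At six good cells daily, that is 24 to 30 rig days, so stagger the pairs to match ages. If time is short, cut cells before differentiations, and show each pair's difference for every differentiation.

I'd spend the money on NALCN knockdown with a non-targeting control, since neither NMDG nor gadolinium identifies the channel. Use it on sister coverslips from one differentiation, verify it by qPCR, and ask whether the patient excess disappears. If transduction is poor or quotes exceed your budget, use an inhibitor such as L-703,606 in place of gadolinium, accepting its limited selectivity.

Use the array only with spare cells, because firing also depends on maturation and connectivity.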